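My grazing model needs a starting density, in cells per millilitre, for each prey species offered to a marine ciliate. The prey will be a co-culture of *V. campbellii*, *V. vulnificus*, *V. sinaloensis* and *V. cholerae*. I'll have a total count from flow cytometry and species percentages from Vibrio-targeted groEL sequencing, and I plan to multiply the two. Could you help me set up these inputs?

That multiplication would exaggerate *V. vulnificus* and *V. cholerae* as prey. When each supplies 10% of a culture's cells, it yields somewhat over 20% of groEL reads. Don't simply halve them, because their extra gene copy is only a possible contributor.

First blend counted cells of your four species in equal and unequal ratios, in replicate. Process these exactly like the prey, and compare reads with the known proportions. Calculate species densities only if the blends support converting reads to cells. Until then, give the total count and read percentages, identifying those two as possible overestimates.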